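Why would two unrelated assays overlook what they were designed to find? I've been reading that lipid-anchored proteins, normally drawn into detergent, partly remain in water once aggregated. Their anchors are probably enclosed, since unfolding the protein sends it into the detergent.

Then there's mouse TMC1, a membrane protein that arrives at the cell surface yet barely reacts with a surface biotin label. Its outside lysines are probably shielded by the membrane or bonded to nearby residues. Both assays depend on an exposed handle.

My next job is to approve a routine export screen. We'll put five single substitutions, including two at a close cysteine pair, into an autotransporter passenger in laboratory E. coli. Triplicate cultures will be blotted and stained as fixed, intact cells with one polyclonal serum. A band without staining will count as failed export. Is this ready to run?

Our rule also assumes that the handle stays exposed in every variant. If it turns inward, the protein drops out of the count. Epitopes are our handles, so we'd record too many export failures. I can't simply unfold everything first, as with the anchors, because I need intact cells to establish location.

The rule must change. One substitution can wipe out polyclonal staining, probably conformationally, while sparing export, function and the Western band. For every dark mutant I'll add shaving of unfixed cells with 20 µg/mL proteinase K, a periplasmic control, and staining of a distant FLAG tag. I'll accept a defect only with no surface tag, no release, and digestion only after permeabilization.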